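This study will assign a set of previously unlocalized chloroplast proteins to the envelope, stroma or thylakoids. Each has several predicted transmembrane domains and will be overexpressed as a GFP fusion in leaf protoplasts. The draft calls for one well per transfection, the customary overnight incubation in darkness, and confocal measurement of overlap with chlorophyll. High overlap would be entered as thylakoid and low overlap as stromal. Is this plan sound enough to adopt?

Every candidate should be incubated in both light and darkness before it receives an assignment. A dark well alone is insufficient, because an overexpressed multi-pass thylakoid protein can be imported yet remain stromal. This occurs with Arabidopsis SCY1-GFP, which reaches the thylakoids when illuminated. The cause is undetermined, and targeting routes vary in their energy needs, so we will not presume the outcome for any candidate.

**Incubation.** Each transfection will be split into two wells of 1 ml W5 solution held at one temperature. For 12 hours during the donor plants' day, one well will receive growth chamber light and the other will be kept dark. Intensity will be recorded, as no optimum is known. Any overnight runs will use donors raised separately on a reversed cycle of 12 hours dark and 12 hours light.

**References.** SSU-GFP will define the stromal pattern under each condition, and TIC20-mCherry will define the envelope. The draft rule equating low overlap with stroma is withdrawn, because envelope proteins also overlap poorly with chlorophyll.

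**Measurement.** GFP and chlorophyll will be spectrally unmixed before overlap is calculated. Results from the two wells will be reported separately.

**Limits on claims.** Overlap will be described as association, since it does not establish insertion. A light requirement will not be attributed to the native protein. No dark pool will be called a delivery intermediate unless it moves during five hours of light with cycloheximide, because the evidence for such recovery is slight.

**Decision rules.**

1. A fusion on the same membrane in both wells will be assigned there, and later work on it will use the ordinary dark protocol.
2. A fusion that appears stromal in both will remain unassigned until it has been fractionated and immunoblotted for cleaved GFP.
3. A fusion that coincides with chlorophyll only in light, while SSU-GFP does not shift, will be assigned to the thylakoids from the illuminated well.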